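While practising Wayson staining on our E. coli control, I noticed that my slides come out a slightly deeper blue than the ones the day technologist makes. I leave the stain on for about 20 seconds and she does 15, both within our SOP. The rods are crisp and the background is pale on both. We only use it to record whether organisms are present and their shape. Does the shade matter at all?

No, the shade doesn't matter for what you are recording. Crisp rods against a pale background are exactly what you want, and both timings are within your SOP, so your slides and hers are equally acceptable.

Wayson is a simple stain made from methylene blue and basic fuchsin, and a few more seconds of contact lets the cells take up a little more dye. That is the likeliest reason yours look deeper, although small differences in smear thickness and rinsing also affect the colour. Unlike a Gram stain, it has no decolourisation step and you aren't sorting organisms by colour, so a slightly darker rod gives you the same result as a lighter one.

Depth of staining would only become a problem if the background were dark enough to hide organisms, or the cells so heavily stained that you couldn't make out their outlines. Your slides show neither, so you can carry on with 20 seconds. There is no need to match her timing, repeat the control or record a deviation.

As you move from the control to patient material, expect more colour in the background, because host cells and protein take up the dye too. A thin, even smear that has dried completely before fixing will do more for readability than five seconds either way. If a patient slide looks heavy, start at its thinner edge, where individual organisms are easiest to see. It is also handy to keep one of your good control slides for comparison while you are learning.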